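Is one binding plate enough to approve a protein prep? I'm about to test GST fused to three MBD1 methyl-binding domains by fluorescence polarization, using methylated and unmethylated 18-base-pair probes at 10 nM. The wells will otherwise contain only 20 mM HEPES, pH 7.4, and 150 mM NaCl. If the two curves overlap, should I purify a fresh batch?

What stands out is 150 mM NaCl with no competitor DNA. In polarization assays on short probes, that triple fusion has little or no methylation preference there, yet discriminates well at 300–400 mM. Overlapping curves could therefore make you discard good protein.

Results do differ between labs, so see how yours behaves. On one plate, titrate from low nanomolar to several micromolar against both probes at 150, 300 and 400 mM NaCl. If any condition separates them well, keep the batch and use the salt that separates them best.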